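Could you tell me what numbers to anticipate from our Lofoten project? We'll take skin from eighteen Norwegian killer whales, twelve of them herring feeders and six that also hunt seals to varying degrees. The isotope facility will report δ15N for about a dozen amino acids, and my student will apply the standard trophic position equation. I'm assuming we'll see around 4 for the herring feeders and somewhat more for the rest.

Your expectation suits the whales, but the standard glutamic acid–phenylalanine equation will give you about 2. It runs roughly two levels low in Norwegian killer whale skin. An equation using proline, with its own constants, gives plausible trophic positions (TP) there.

Findings are mixed across labs, and that equation can misrank species and even invert diet groups in killer whale teeth. Have your student check it as follows.

1. Choose the best-documented herring feeders and the most frequent seal hunters as reference groups. Write down each group's expected TP as one plus its diet-weighted mean prey TP. Herring at 3 gives 4, while an assumed diet of half herring and half seals at 4 gives 4.5.
2. Calculate **TP = 1 + (Pro − Phe − 3.1)/4.5** from each whale's δ15N values. Start with exactly these constants, since the success belongs to the amino acid and constants together.
3. Calculate TP = 1 + (Glu − Phe − 3.4)/7.6 in the next column. Compare both with the expected levels and order. Agreement in a single group says nothing about order.
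4. Carry through the errors on 3.1 (±1.7‰) and 4.5 (±2.2‰). They give a standard deviation of around 1.5 levels near TP 4.

Expect the proline group means to fall within about half a level of the targets your assumed diets give. The herring feeders will come out high, and TP won't distinguish them from whales that take seals only occasionally. If that distinction matters, first try clustering the full amino acid profiles and see whether the clusters agree with known diets. Don't turn to threonine, which doesn't follow diet in these whales' skin.

If the reference groups come out in the wrong order, set the proline equation aside. If only their order is right, treat it as a relative index. If order and level are both right, use it for all eighteen, comparing them only with skin from the same population.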